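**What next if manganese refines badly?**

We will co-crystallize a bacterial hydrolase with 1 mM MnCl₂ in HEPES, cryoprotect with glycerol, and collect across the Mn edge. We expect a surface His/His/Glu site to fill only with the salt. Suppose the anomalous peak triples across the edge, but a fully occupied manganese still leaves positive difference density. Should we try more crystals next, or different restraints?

**Best answer**

Both options keep the assumption that whatever causes a site to fill is also what fills it. A test aimed at one candidate can establish its presence while saying little about its share, and repeating the test repeats the blind spot.

Here the overlooked candidate is zinc, which can come from reagents, labware or the protein, and probably competes because it binds these side chains more tightly. A threefold jump is about what a half-zinc, half-manganese site gives. Adjusting the refinement could hide the residual density and leave manganese overstated.

A site that needs MnCl₂ and responds at the Mn edge can still be mixed, or even mostly zinc, so measure the competitors next. Take emission spectra at about 12 keV from crystals grown with and without the salt, and scan each candidate's edge, always including zinc. On one crystal, collect low-dose data at 6.50, 6.60, 9.60 and 9.70 keV. Bracket any other metal you see, using 7.07 and 7.17 keV for iron. Calculate maps with common phases and resolution, and normalize to well-ordered sulfurs. If the site jumps at both the Mn and Zn edges, report a mixture with rough occupancies.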